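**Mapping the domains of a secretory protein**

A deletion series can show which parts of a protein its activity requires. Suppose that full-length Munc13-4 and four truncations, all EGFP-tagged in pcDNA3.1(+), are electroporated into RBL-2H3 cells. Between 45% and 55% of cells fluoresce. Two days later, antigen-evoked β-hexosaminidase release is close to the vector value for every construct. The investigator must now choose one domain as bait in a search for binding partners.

A truncation can be called inactive only when the intact protein clearly outperforms the vector. Here, untransfected cells contribute to every supernatant and roughly halve the differences, so ranking the present values risks choosing bait from noise.

The remedy uses the backbone's neomycin-resistance cassette. In electroporated RBL-2H3 cells, G418 can raise the expressing fraction from about half to almost nine-tenths within a day, which fits inside a transient experiment.

Repeat the series with at least double the cells. After 24 hours in complete medium, expose every culture, including the vector control, to 0.6 mg/ml G418 for 24 hours. Remove dead cells, plate matched viable numbers, sensitize with IgE and challenge with antigen. Report supernatant activity as a fraction of supernatant plus lysate activity, alongside each construct's spontaneous release.

Because support is limited to one laboratory and cell line, verify enrichment by flow cytometry and expression by western blot. Once full-length protein gives a clear increase, a well-expressed truncation that loses this increase points to a domain worth using as bait.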